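Protect an editing oligo internally to keep a change near its 5′ end

When a short single-stranded oligo carries two changes into the genome without a targeted nuclease, a change near its 5′ end is usually lost, even though the selected central edit goes in. Capping that end does not save it. Terminal phosphorothioate linkages give no gain in retention. A terminal locked nucleic acid (LNA) or acridine gives more edited colonies but barely alters the share with both changes, so you can believe the design is fixed while most colonies still lack the outer change.

This happens in mouse embryonic stem cells lacking mismatch repair, with a 25-mer carrying the selected edit at position 13 and a second change at position 5, counting from the 5′ end. Watch for it whenever you select for one change and expect another on the same oligo to come along. The warning sign is colonies with the central edit but the original base further out.

End protection fails because the oligo is cut internally, on the 3′ side of the outer change. The enzyme responsible is unknown.

For a change at position 5, put three phosphorothioates immediately 3′ of it, at linkages 5–6, 6–7 and 7–8, and make the selected edit an LNA. The phosphorothioates raise the share of selected colonies with both changes from about one in ten to about nine in ten, though not necessarily their total number. Placement is decisive: the same block between positions 8 and 11 gives only about half.

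Loss does not affect the whole 5′ arm. A change at position 9 is reliably kept without protection, while one at position 1 is lost.

Active mismatch repair adds a separate barrier, so do not count on the same rescue in repair-proficient cells. There, repair lowers editing efficiency moderately when the extra mismatch is at position 5 and severely when it is at position 9. Making that mismatched base an LNA relieves this penalty, but a position 5 change is still usually lost.

The phosphorothioate rescue is established for position 5 at one locus, but the loss also occurs at another locus. For other loci, spacings or cell types, check retention, with three linkages just 3′ of the outer change as the first thing to try. Transfect your oligo with and without them, count selected colonies per cell plated, and sequence about 20 colonies from each. Keep the plain oligo if it already retains the change, and use the protected one if it clearly raises the share with both changes and gives enough such colonies.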